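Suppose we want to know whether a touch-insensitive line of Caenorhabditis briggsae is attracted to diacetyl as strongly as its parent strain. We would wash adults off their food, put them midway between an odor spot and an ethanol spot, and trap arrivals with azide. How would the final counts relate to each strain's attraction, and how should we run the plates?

Each count records worms that left the center and reached a trap. With O at the odor and C at the control, the index is (O − C) / (O + C).

Assume that the gradient stays useful for a time T after spotting. A worm held up for a time d then has T − d left to navigate. This fading is the assumed step: if T is ample, a holdup merely postpones arrival, but otherwise it could lower the index. Spotting after a shared wait of at least d offers every strain the whole of T.

Such a holdup is known in C. elegans mec-4(u253), which clumps for about 15 minutes after washing at 18–22°C. That is a reason to watch your C. briggsae after a wash, keeping immediate odorant if neither strain clumps.

The derived schedule is workable in C. elegans with volatile attractants at 1:10,000, although it has no demonstrated advantage. On seeing clumps, give both strains 15 minutes on bare agar, confirm dispersal, and spot odorant and ethanol. Add azide 5 minutes later, and count after one common interval exceeding 2 hours.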